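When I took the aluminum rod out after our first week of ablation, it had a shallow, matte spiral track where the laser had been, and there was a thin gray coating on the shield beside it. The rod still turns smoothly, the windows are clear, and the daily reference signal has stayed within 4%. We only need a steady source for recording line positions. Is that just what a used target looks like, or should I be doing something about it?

That's just what a used target looks like, and you can put it back and carry on. The matte spiral is where the laser has removed and remelted metal as the rod turns and advances, and the gray coating is ablated aluminum landing on the shield, which is there to catch it. A reference steady to 4% is good for an ablation source and ample for line positions, which depend on your wavelength calibration much more than on signal strength.

A little routine care will keep it that way:

- Handle the rod with gloves and refit it at the same position, checking that its travel keeps the laser spot clear of the ends.
- After it has been in air, ablate for a few minutes, or one full pass of the track, until the reference settles. This removes the fresh oxide and adsorbed water.
- Keep the rod moving whenever the laser fires, because a stationary spot soon becomes a pit.
- Leave the shield alone while the coating is thin and firmly attached. If it starts to flake, take it out and clean it with a damp wipe, avoiding brushing or compressed air because fine aluminum dust is combustible. Dry it before refitting.

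The rod needs attention only when the track becomes a deep groove, the shot-to-shot noise grows, or the signal falls steadily or rises and dips with each rotation. At that point, move to an unused section, fit a spare, or have the workshop skim it lightly on a lathe and degrease it. If a fresh surface doesn't restore the signal, check the pulse energy and entrance window before turning up the laser.

Take a photograph now and log it with the approximate shot count, so you have a healthy example for comparison. There's no need to remove the rod every week, since the daily reference will tell you when it's worth opening the chamber.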